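Dear Anjali,

Zebrafish lacking both nr2f1a and isl1 can show a broad glowing patch from a pacemaker reporter, although the pacemaker is absent. Much of the glow comes from cells of the heart's covering, which also express the reporter and collect in the wall.

Gut microbiologists get a similar false yes when they seek a bile acid pathway in short bowel patients. Several of its genes are detected where the chemistry barely happens, probably through lookalikes in other bacteria. Outside its familiar territory, a signature can be supplied entirely by something else.

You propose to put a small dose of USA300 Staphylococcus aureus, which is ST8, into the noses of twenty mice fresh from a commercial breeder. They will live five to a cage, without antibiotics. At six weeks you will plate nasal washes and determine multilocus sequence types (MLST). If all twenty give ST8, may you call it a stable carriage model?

ST8 is your glowing patch, and the breeder's bacteria could provide it. Nor do seven agreeing genes help much, when close relatives share them all. You could end up crediting USA300 with the staying power of a strain that was already at home.

Commercial mice can carry resident ST8, which may shut out the newcomer, so twenty positives are compatible with no colonization by your strain. As planned, you could report only ST8 carriage of unconfirmed origin. To say more, take nasal and fecal cultures before dosing every shipment, store isolates, and remove cages with carriers. Keep separate sham cages, which should stay negative. At six weeks, compare spa repeat sequences from several colonies per mouse with your stock, using whole genomes if residents share its type.

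Warmly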